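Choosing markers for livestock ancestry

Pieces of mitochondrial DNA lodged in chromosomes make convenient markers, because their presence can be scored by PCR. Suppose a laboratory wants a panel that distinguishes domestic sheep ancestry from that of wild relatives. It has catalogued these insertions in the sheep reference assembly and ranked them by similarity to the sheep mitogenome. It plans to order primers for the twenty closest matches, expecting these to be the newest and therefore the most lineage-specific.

This ranking is an implicit dating exercise, and it is only as sound as the assembled bases. During assembly or polishing, mitochondrial reads may displace an insertion's own sequence while leaving its position correct. An old copy with about 90% identity can then read as 98%, appear a fifth of its age, and enter the panel although wild sheep carry it too. The mechanism has not been demonstrated, and many close matches are real.

Before ordering primers, locate each candidate by its flanks in several independently assembled domestic and wild genomes. Measure every copy against one mitogenome, written twice in tandem to allow for circularity, and tabulate identity as well as presence. True orthologues give nearly equal values. Where one stands several points higher, reconstruct it from long reads or amplicons anchored in nuclear sequence, or set it aside as unverified.

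Then rank the candidates again by corroborated identity. Favour those whose independent copies agree and whose flanks join directly in several wild genomes. A gap does not establish absence, and introgression can make any single animal misleading.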